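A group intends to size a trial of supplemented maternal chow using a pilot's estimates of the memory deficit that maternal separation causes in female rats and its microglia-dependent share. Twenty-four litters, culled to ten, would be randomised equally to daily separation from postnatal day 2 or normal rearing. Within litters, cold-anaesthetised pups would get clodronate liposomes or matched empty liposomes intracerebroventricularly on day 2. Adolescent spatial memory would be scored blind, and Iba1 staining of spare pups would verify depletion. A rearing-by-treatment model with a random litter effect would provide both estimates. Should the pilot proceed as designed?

Clodronate and empty-liposome pups share a dam, cold anaesthesia, a needle track and a lipid load, so their comparison isolates the drug reasonably well. Randomising whole litters and fitting a litter effect prevents siblings from being counted as independent evidence about rearing. Blind scoring removes observer expectation, and Iba1 staining would expose failed depletion.

The less secure comparison is between the pilot and the trial it must size. A chow trial would presumably use pups that have never been chilled or injected, whereas every pilot animal, including the normally reared controls, undergoes both on day 2. That procedure involves removal from the dam, hypothermia and a small brain wound just as separation begins. Empty liposomes are also engulfed by phagocytes and may alter the very microglia under study. The baseline group therefore receives early stress and a possible inflammatory stimulus, both plausible routes by which separation itself affects memory.

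Adolescent performance could register this in either direction. If the procedure impairs normally reared pups, the apparent separation deficit may shrink. If it primes microglia to respond more strongly to subsequent separations, the deficit may grow. The microglia-dependent share is calculated relative to that deficit, so it inherits the distortion. Neither outcome is certain, but the proposed model could not reveal either, because it contains no animals spared the procedure.

Such animals can come from the existing litters. Ten pups will include about five females, enough to represent three treatments in most litters, especially if culling preferentially retains females under a uniform rule. Each group becomes smaller, but some lost precision is preferable to sizing an entire trial on an effect that may be peculiar to injected rats.

The pilot should therefore proceed with one change: randomise females within each litter among clodronate, empty liposomes and no anaesthesia or injection. If the separation deficits in the two control groups agree closely, use both estimates as intended. If they diverge, size the trial from the uninjected deficit and treat the microglial share as applying only to injected animals.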